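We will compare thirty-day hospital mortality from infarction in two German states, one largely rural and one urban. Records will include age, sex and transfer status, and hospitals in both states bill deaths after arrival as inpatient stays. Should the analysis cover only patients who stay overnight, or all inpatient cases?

One state may have older patients, but recorded ages let you standardise for that. The subtler issue is that an administrative rule chooses your sample, and a rule that sheds the worst outcomes from one group makes that group look healthier. This affects comparisons with the United States, where emergency deaths may be billed as outpatient visits and vanish from inpatient totals, to Germany's apparent disadvantage.

That distortion requires the two systems to record early deaths differently. Yours both include them. Restricting to overnight stays would therefore correct nothing, while discarding over a quarter of the deaths, some of which may reflect early care. Take the second option.

1. Count all inpatient infarction cases in each state, using one rule for transfers.
2. Divide hospital deaths within thirty days, including those on arrival day, by that count.
3. Standardise by age and sex, and report the ratio with its confidence interval.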